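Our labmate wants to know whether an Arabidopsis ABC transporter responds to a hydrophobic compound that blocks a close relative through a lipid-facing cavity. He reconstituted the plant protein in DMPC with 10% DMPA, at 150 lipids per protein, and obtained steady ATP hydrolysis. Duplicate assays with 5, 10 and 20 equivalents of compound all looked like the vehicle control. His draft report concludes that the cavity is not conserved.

The conclusion is premature, because a sensitive protein could look just as flat. A compound that travels through the membrane depends on the lipids for access. In a short, saturated mixture like this one, the effective dose can be some thirty times higher than in native-like lipids, perhaps through poor penetration. Steady hydrolysis only shows that the enzyme works.

He should reconstitute one preparation in both the present mixture and an unsaturated blend modelled on the transporter's home membrane, keeping 150 lipids per protein. POPE/POPG (4:1) fills that role for E. coli proteins, but a plant protein needs its own match. He should then cover 1 to at least 300 equivalents, allow an hour at room temperature throughout, and express rates relative to each blend's vehicle control.

Inhibition seen only at the top deserves caution. The drug could then make up 300/(300 + 150), or two thirds, of the membrane molecules and act by damaging the bilayer. Low-dose inhibition in the plant-like blend would overturn his conclusion. The lipid effect is not established across proteins, so only this paired titration can show whether it applies here.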